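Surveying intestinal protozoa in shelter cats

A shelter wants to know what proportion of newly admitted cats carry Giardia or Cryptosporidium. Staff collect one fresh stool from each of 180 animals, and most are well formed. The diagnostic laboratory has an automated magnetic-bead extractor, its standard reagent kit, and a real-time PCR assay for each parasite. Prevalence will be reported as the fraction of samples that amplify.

Direct extraction can leave PCR inhibitors in nearly every sample, so light infections read as negative. Wash all stools before lysis. In a fume hood, shake 100 mg of homogenized feces with 1 mL of 2:1 chloroform:methanol in a chloroform-resistant tube. Centrifuge, discard both liquid phases, dry all solids at 40°C until solvent-free, and extract normally. Lipids dissolve while DNA mostly stays behind, so expect amplification roughly three cycles earlier. Evidence is limited, so first compare washed and unwashed known positives. Afterward, dilute or repurify extracts that still strongly delay spiked control DNA.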